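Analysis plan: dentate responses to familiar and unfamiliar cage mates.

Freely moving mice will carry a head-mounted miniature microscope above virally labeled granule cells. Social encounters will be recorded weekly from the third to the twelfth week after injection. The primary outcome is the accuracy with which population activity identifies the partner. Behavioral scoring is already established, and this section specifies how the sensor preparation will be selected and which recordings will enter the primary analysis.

The usual first choice would be concentrated GCaMP6s or jGCaMP8s, to maximize detected events. We reject this because strong granule cell expression can provoke generalized seizures, typically during weeks six to eight, which could distort decoding.

We will use GCaMP6f at the lowest usable dose, established in twelve-week implanted pilots, and accept reduced sensitivity. Because evidence for its safety is limited, pilots and GFP controls will undergo 24–48 hours of EEG, EMG and video weekly. Any animal with seizures will be reported and analyzed separately, even if its final recordings appear normal.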